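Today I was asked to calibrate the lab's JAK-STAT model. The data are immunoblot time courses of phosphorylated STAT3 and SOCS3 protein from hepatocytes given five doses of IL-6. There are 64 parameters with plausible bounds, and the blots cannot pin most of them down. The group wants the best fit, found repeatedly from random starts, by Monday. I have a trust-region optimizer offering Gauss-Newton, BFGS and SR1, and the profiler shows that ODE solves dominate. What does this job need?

First I will set the subproblem solver to work in the gradient–Newton plane. I could easily afford the exact solution, but it usually buys fewer successful starts per gradient evaluation. The likely, though unproven, reason is that it acts more faithfully on Hessian errors, including SR1's misleading negative curvature.

With gradient g and approximate Hessian B, I let v hold the distances to the bounds that −g points toward. Then D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). I orthonormalize ĝ and −H⁺ĝ into Q, replacing the latter with the lowest eigenvalue's eigenvector if H is indefinite. Minimizing ĝᵀQq + ½qᵀQᵀHQq within the radius gives my step, DQq. If that crosses a bound, I take whichever truncated, reflected or constrained gradient step predicts the largest decrease.

I will begin with Gauss-Newton, build BFGS alongside, and switch permanently after 50 consecutive iterations with an unchanged radius.

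Because findings vary between labs, tonight both solvers get the same starts. I will count runs within two negative log-likelihood units of the pooled best, both outright and per gradient evaluation. The exact solver gets the weekend only if it clearly wins.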